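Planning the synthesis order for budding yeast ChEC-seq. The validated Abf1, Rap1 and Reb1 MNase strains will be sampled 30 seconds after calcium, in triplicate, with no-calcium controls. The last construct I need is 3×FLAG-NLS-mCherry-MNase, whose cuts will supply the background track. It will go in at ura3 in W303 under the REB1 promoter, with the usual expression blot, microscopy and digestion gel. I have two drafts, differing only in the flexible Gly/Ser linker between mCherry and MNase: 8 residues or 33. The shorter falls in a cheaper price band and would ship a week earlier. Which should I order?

What would the extra 25 residues actually do for me? In the Abf1, Rap1 and Reb1 fusions, the linker sets how far the nuclease can reach from a protein parked on its motif. This construct has no DNA-binding domain to park it. It should meet chromatin by diffusion and cut wherever DNA is exposed, with MNase's usual preference for AT-rich sequence, so there is no anchor from which reach could be measured.

Could a short linker let mCherry obstruct the enzyme? That would matter, because a sluggish control might leave open promoters barely cut at 30 seconds, and ordinary accessibility in my factor strains would then pass for specific binding. But mCherry and MNase are compact, independently folding domains, and eight Gly/Ser residues, together with mCherry's flexible tail, should give them ample freedom. A modest loss of rate would mostly change how much is cut, with little effect on where, and a serious loss would show on the digestion gel I am already running.

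I also wonder whether red nuclei could reassure me while the nuclease has been clipped off and separated from its NLS. The FLAG blot will show whether full-length protein is present, and a longer disordered stretch would, if anything, offer proteases more to work on. That gives me no reason to pay for 33 residues.

Then there is dose. The REB1 promoter will not match all three factors exactly, and a freely diffusing protein samples the genome differently from one that spends much of its time bound. Both drafts share that limitation, however, along with the same locus, tag and localization signal. Neither linker would make the comparison fairer, and the no-calcium samples will reveal premature cutting with either.

I can find no plausible route by which the longer version gives a better background track, and I am quite confident the two would lead to the same binding calls. I will order the 8-residue construct and take the saved week.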